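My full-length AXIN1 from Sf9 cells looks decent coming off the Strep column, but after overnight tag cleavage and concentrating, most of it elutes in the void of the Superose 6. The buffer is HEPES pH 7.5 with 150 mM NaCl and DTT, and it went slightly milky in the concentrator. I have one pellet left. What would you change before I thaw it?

My best bet is that AXIN1 is self-associating as it concentrates, through DIX polymerisation and its long disordered region. I'd use 500 mM NaCl, 10% glycerol and 1 mM TCEP throughout, and skip the concentrator. Elute in small fractions and inject the richest straight onto the Superose 6 that day, after a hard spin.

Cleavage could also contribute, particularly if you're removing a solubility tag. Leave the tag on if you can, or cleave for two hours at 4°C.

Before thawing, bring some leftover milky sample to 500 mM NaCl. Clearing suggests reversible condensation. If it stays cloudy, try adding 200 mM arginine to the new eluate. Run a little fresh, uncleaved eluate first, since a void peak there points to trouble upstream, and include Benzonase at lysis.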